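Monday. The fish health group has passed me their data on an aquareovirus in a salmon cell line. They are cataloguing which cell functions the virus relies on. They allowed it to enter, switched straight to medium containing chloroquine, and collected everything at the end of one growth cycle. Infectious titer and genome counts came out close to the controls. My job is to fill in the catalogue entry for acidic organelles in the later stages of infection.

My first thought was that the drug was there for all the later stages, so all were tested. But that assumes cells long bathed in chloroquine behave like cells that have just met it. With a weak base, an early start can leave yield intact while a start in mid-growth knocks down titer, RNA and new capsids. Perhaps cells adjust, or perhaps the sudden shift does harm. Nobody has settled that, and the evidence doesn't extend to fish cells or chloroquine. I'll have to look.

First I need a synchronized one-step curve at our incubation temperature, since hours borrowed from mammalian work would be useless.

Most of my effort then goes into staggering the first dose. Separate wells get it right after adsorption, shortly before the exponential phase, in its middle, as it finishes and once yield levels off. A sixth of a cycle can be enough to miss the sensitivity, so I'll crowd the middle points. Controls get the same medium swaps, and everything is collected at once. For each start I'll work out log10(treated/control) for titer and genomes. A spare well frozen at dosing will tell me whether a low value means arrest or destruction.

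Entry gets its own test, with cold binding, a short warm period in drug and a washout.

If one start time stands out, I'll look there at empty versus full particles on gradients, capsid protein cleavage on gels and double-stranded RNA staining, remembering that this genome is itself double-stranded. Missing particles could simply mean poor translation, so I need protein labeling and a replication inhibitor for comparison.

I'll also repeat the timings with bafilomycin and read vesicle pH in mid-growth after both long and fresh exposure. Recovery only after long exposure would favor adjustment.

The entry stays "unresolved" today. It becomes "not required" only if every start is harmless with the vesicles verifiably neutralized.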